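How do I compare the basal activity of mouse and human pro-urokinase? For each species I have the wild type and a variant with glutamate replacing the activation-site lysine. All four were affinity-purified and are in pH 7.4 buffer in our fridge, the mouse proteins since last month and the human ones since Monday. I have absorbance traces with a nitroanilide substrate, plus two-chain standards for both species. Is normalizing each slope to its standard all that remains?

A zymogen trace reports every active molecule in the tube, so one percent of cleaved enzyme can outweigh all the intact precursor. That share can grow during refrigeration. Even human K158E, which resists plasmin, apparently gets cut after residue 158 by urokinase. Your species difference could therefore be an age difference. The same concern applies to mouse protein only if its active form can activate its precursor, so protect it while you find out.

Start over with fresh preparations, and place them in PBS at pH 7.4 with 10 mM benzamidine directly after dialysis. On a measurement day, concentrate an aliquot first, then remove the inhibitor thoroughly by size exclusion, as any residue slows the reaction. Assay straight off the column and dispose of the excess. Try 100 nM protein with 50 µM substrate at 37 °C, including a blank and the matching standard.

Convert the blank-corrected slope to a molar rate, v, and find the apparent active fraction from f = v / [kcat × E × S / (KM + S)], with E and S the total enzyme and substrate concentrations. Human enzyme on S-2444 should give about 8.5 per second and 44 µM, but determine each species' constants from its own standard.

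Two-chain enzyme coelutes with precursor, so run both reducing and nonreducing gels at every session. For human protein, pieces near 36 and 24 kDa after reduction signal activation, whereas pieces near 38 and 20 kDa without reduction reflect the nonactivating Lys135/Lys136 cut. Mouse sizes and numbering may differ.

Track f from day zero, and replace any batch that rises beyond replicate error regardless of its gel. This also tests benzamidine, whose protection over a month is unconfirmed. Fresh samples that match the blank yield only upper limits.

Evidence is thin even for the human mutant. To check, leave some of each protein uninhibited next to an identically purified, uninhibited catalytic serine-to-alanine version. Cleavage of that inactive control points to contamination. Also search tryptic digests for peptides cut after the introduced glutamate.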